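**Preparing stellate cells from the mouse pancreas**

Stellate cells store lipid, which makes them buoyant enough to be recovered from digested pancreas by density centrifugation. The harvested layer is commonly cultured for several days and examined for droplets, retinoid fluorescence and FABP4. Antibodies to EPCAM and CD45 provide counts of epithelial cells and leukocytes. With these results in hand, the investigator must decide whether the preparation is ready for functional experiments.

Measure mesothelial content directly before accepting the preparation. At the culture stage intended for use, co-stain for GPM6A, a mesothelial marker, and SCA1, a marker of the stellate-type fibroblasts. Express each population as a percentage of all nucleated cells. In parallel, amplify the mesothelial transcripts Msln and Upk1b and the fibroblast transcripts Dpt and Ly6a.

The customary panel cannot make this distinction. Mesothelium expresses Fabp4, largely escapes EPCAM and CD45 staining, and apparently often registers as retinoid-positive. An outwardly pure culture may thus be about one-third mesothelial. The typical proportion is poorly documented and may differ in fresh isolates, so each laboratory needs its own count.

Where contamination is appreciable, purify by sorting for retinoid fluorescence and SCA1 while excluding F4/80, and preferably CD31 and CD45. Then repeat the measurements. Successful enrichment retains Dpt and greatly reduces both mesothelial transcripts. In the absence of a validated standard, aim for 90% or more SCA1-positive fibroblasts and fewer than 5% GPM6A-positive cells. This gate cannot be applied to human material, because SCA1 has no direct human ortholog.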